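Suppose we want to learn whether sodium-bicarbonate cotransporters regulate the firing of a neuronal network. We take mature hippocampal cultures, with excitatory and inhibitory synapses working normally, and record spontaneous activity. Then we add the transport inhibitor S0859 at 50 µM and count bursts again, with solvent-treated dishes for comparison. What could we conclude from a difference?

Those working inhibitory synapses are the detail to notice. In such cultures, this dose blocks postsynaptic GABA-A responses within minutes, so bursting could change simply because inhibition is gone. Solvent controls cannot separate that from a transport effect.

For any other dose or preparation, record responses to a GABA-A agonist before and during the drug. Credit the transporters only if those responses survive and something independent, such as gene deletion, agrees. For the experiment in front of us, leave 50 µM S0859 out and take the genetic route.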